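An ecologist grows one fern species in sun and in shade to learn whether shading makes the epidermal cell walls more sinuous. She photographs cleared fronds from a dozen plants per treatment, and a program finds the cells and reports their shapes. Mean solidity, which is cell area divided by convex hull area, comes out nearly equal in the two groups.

Concluding that shade does nothing would confuse the detected cells with the whole tissue. Suppose a fraction p of cells is highly lobed. Let the program find those with probability d and find all the simpler ones. The lobed fraction in its output is then

q = dp / (dp + 1 − p).

When d = 1, q equals p. As d approaches zero, simple cells dominate the output of both treatments, even if shade has raised p. Sample size appears nowhere, so extra images cannot help. The relation is also nonlinear, so no constant correction works.

The remedy is selection that does not involve d. Rule a diagonal across each coded image, trace all complete, focused cells it touches, and calculate their solidity. Lines preferentially hit large cells, so assess detection by comparing found and missed cells among those traced. Estimate the shade effect across plants with each method, and adopt the tracings if detection varies with shape or the estimates conflict. A null conclusion requires their confidence interval to exclude a meaningful effect.

Such losses have only limited support, from Arabidopsis, so they must be measured in these ferns.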